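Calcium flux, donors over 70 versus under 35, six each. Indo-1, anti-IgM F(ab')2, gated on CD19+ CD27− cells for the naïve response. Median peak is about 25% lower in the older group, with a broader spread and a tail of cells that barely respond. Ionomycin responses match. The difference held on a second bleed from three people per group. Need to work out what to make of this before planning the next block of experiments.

The difference looks reproducible, but it may reflect which cells are in your gate. CD19+ CD27− includes IgD− CD27− double-negative B cells, which often expand with age. Many are class-switched and cannot respond to anti-IgM, which would give you the tail, the spread and the lower median. Matching ionomycin responses argue against a loading problem, but neither they nor the repeat bleeds separate composition from a signalling defect.

I would work in this order:

1. Reanalyse your existing files for the percentage responding and the peak among responders. Fewer responders with a normal peak favours composition, while a shift in the whole responding population suggests altered receptor levels or signalling.

2. Phenotype the same donors for CD19, CD27, IgD, IgM, CD21, CD11c, CD24 and CD38. The quickest test is whether each donor's double-negative fraction matches their tail. Next, look for more CD21-low or IgM-low anergic cells, both of which flux poorly, and for differences in transitional cells.

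3. Repeat the flux on better-defined naïve cells. Use a dump channel for CD27, IgG, IgA and CD11c, and gate on CD21+ cells without high CD38. Make sure the IgG and IgA reagents are heavy-chain specific. Check IgD and IgM on a parallel aliquot, since staining the BCR can alter the response.

4. If the gap remains, titrate anti-IgM at roughly 1, 3, 10 and 20 µg/mL, and compare with anti-IgD or anti-kappa plus anti-lambda. A deficit confined to anti-IgM that tracks surface IgM suggests receptor density. A deficit across stimuli justifies phospho-flow for SYK, BLNK and PLCγ2, and EGTA followed by calcium add-back to separate store release from entry. Even IgD+ CD27− cells can include some memory cells. How many is uncertain, probably few, but before claiming a defect intrinsic to naïve cells, sort your final gate from both age groups and check that the V genes are essentially unmutated.

Run young and old samples together in alternating order, with the same time since loading and the same warm-up at 37°C. Treat donors as your replicates, and use the variation in the cleaner gate to size the next cohort. If the gap disappears, build the next block around the subset that expands with age.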